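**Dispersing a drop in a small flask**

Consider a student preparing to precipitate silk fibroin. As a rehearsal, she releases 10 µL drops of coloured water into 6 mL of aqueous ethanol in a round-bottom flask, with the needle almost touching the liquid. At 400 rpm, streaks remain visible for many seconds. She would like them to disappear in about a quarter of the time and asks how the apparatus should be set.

The customary calculation makes mixing time inversely proportional to speed and prescribes 1,600 rpm. It can underestimate the stirrer, and it overlooks the needle altogether. Once circulation is established, doubling speed can mix three to five times faster, while a fall of a few centimetres can mix five to eight times faster. Falling drops probably penetrate into the circulating liquid, although this explanation is unconfirmed. Under gentle stirring, height may bring no gain.

She should therefore vary both, especially as these factors may not transfer between vessels:

1. Clamp the tip 0, 1.5 and 3 cm above the surface, using 200, 400 and 800 rpm at each position.
2. Backlight the flask in a flat-walled water bath. Add methyl red and thymol blue, acidify, and neutralise with a single drop of base.
3. Record four or more additions per condition at 240 frames per second.
4. Follow the standard deviation of normalised green intensity in one region, timing its 95% approach to the mean of the closing ten frames.
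5. Shortlist settings whose advantage exceeds the scatter, then compare particle size, polydispersity and yield. The quickest setting may recover less protein.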